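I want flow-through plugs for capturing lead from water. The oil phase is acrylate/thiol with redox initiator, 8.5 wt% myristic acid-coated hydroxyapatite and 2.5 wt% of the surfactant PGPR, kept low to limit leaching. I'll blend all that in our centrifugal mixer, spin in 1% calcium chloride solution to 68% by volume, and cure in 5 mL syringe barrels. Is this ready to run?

Look at where your two stabilizers first meet: in the oil, before either has an interface to occupy. Particles hold droplets apart only if they have the right balance of affinity for both liquids, and anything surface-active that reaches them first may shift that balance.

That is probably why premixing PGPR with this hydroxyapatite can prevent a stable emulsion. You could get separated layers and blame a sound composition. Moving PGPR to the very end preserves stability, but at this dose it can leave closed pores, probably because little penetrates the particle shells. Those plugs would look fine and pass no water. Separately, a centrifugal mixer that handles surfactant emulsions well may fail to emulsify this one.

So change both the order and the mixing. Use the centrifugal mixer only to disperse particles and initiator in the monomers, for 2.5 minutes at 2,500 rpm. Dilute the PGPR in an equal mass of thiol taken from your recipe. Divide the aqueous phase into three, and shake in the first two portions by hand, in 25-second bursts. Add the PGPR, then the last portion, shake until uniform, and cure.

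Not every lab sees the same benefit, so check a fractured pilot plug for windows by electron microscopy before filling the remaining barrels.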